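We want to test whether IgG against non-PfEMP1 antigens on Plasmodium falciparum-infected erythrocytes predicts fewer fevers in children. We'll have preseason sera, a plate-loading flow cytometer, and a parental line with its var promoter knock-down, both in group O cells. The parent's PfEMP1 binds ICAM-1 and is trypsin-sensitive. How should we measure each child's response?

ABO antibodies are the familiar concern, but your group O cells dispose of that. I'd look harder at having a line in which the unwanted component is only depleted. Scarce molecules can still have large effects, which then seem independent of them. After knock-down of the enzyme SIRT1, for example, a good deal still reaches a DNA break, possibly because one site needs very little.

On your knock-down, lingering PfEMP1 probably attracts about half the bound IgG. Protection associated with those antibodies could be wrongly awarded to other antigens.

Score each child on a matched SBP1 trafficking knockout if you can borrow one. Otherwise, digest intact knock-down cells with 10 µg/mL TPCK-trypsin in PBS for 15 minutes at 37 °C, stop with inhibitor and wash. That removes PfEMP1 but reportedly leaves RIFINs, which 1 mg/mL would cleave. Stain at 1:10, subtract uninfected-cell and malaria-naive backgrounds, and use that signal as your predictor.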